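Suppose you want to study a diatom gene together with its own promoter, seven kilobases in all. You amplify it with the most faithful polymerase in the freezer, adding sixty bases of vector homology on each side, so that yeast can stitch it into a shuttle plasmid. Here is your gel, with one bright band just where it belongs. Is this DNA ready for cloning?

You cannot tell yet. Yeast needs those terminal sixty bases, and a long product missing them runs in practically the same place. That can spoil more assemblies than miscopied bases do.

So dilute each purified piece and amplify it again using twenty-base primers at its very tips. Tailed primers would simply write the ends back on. If your piece fails while an intact control works, change polymerase, even if you sacrifice some accuracy. This advice rests on little evidence, so repeat the check on the replacement before trusting it.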